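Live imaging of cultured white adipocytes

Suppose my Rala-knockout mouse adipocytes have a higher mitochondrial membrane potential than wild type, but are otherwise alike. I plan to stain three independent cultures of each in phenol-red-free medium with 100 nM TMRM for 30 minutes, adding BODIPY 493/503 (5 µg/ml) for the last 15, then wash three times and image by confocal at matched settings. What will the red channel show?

If these images were to mislead you despite matched settings and consistent cultures, the likeliest hidden step would be dye loading. TMRM is lipophilic, so it might stain fat-rich cells whatever their mitochondria were doing. However, it is also a cation, and a potential of 150–180 mV concentrates it roughly several hundred to a thousandfold in the matrix. Neutral lipid is a poor home for a charged dye. Background would have to rival that accumulation to hide your difference, which is unlikely after three washes, particularly when confocal imaging separates mitochondria from droplets. Similar cells should also have similar background.

The other candidate is self-quenching, since 100 nM is towards the upper end for reading intensity directly. This could compress the difference, but erasing it would require both genotypes to be well into the quenching range. That is unlikely with a 30-minute load followed by washing, which lowers the dye content. Washing also starts a gradual loss of signal, so keep the interval before imaging short and equal.

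Heavily loaded BODIPY can contribute some red signal, but excitation near 561 nm with sequential acquisition should make it minor, and it would appear in round droplets in both genotypes.

Expect the red channel to show mitochondrial threads and puncta in the cytoplasm around comparatively dark droplets, brighter in the knockout than in wild type. Measure intensity within mitochondrial masks and read it as a relative difference in potential. Adding FCCP at the end should collapse the signal and give you the background to subtract.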